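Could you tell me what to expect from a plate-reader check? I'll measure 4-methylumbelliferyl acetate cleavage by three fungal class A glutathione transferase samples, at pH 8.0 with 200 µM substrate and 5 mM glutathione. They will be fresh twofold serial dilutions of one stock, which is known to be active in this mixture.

Reply: Several samples sharing one condition can give a skewed comparison if their preferences differ. In cell fusion assays, for instance, a shortened receptor looks unduly poor on a schedule made for the full-length one. With your enzyme class, glutathione speeds some isoforms and masks the slow cleavage that others perform alone, so mixed panels need scoring both ways.

That distortion requires different enzymes, and your tubes all contain the same one, already known to work with glutathione. Expect the rate to fall by about half at each dilution. Run the plate as planned, subtract the enzyme-free blank, and plot the early, linear slopes against enzyme concentration.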